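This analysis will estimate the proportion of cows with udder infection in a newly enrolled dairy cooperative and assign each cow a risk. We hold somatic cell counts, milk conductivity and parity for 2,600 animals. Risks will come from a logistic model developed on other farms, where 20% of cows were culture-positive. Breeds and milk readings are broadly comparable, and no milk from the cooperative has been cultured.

Prevalence π will be measured by culturing milk from 400 cows chosen randomly, regardless of score, giving roughly ±5 percentage points. We will not infer it from predictions. Their average leans towards the training prevalence, while expectation-maximisation and confusion-matrix inversion can magnify small farm differences in milk readings into large prevalence errors. Each cow's predicted odds will then be multiplied by [π/(1 − π)]/(0.20/0.80). Because this correction can leave other farm differences unresolved, we will check calibration against culture results, preferably from held-out cows.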